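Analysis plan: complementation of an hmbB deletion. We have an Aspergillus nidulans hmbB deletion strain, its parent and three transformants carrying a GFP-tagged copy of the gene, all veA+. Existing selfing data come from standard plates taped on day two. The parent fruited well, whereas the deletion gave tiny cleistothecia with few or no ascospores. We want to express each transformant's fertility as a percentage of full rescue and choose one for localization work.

Percentage rescue depends on the deletion baseline, which must be measured again. An hmbB deletion makes tiny, nearly barren cleistothecia on taped or ordinary unsealed plates, yet forms some of normal size on deep, unsealed agar. Our baseline could understate its attainable yield several hundredfold, crediting the construct with something the deletion can do unaided. The parent fruits with either closure and gives no warning.

1. Pour 40–45 mL of complete medium per 9 cm dish for all strains, adding a minimal medium set if possible. Inoculate so that colonies retain free edges.
2. Keep lids on without tape or Parafilm throughout. Incubate at 37 °C in complete darkness, outside airtight containers, and watch for drying.
3. Run taped and ordinary-depth unsealed plates alongside. These will check the setup locally, since the evidence is limited and the need for intermediate oxygen restriction is inferred.
4. Harvest separate plates at two, four and six weeks. Deletion yield should climb from roughly a thousand to a hundred thousand spores per body while viability falls from about 1% to nothing. Four weeks is the primary endpoint.
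5. Search the colony perimeter for normal-sized bodies. Score these and the miniature ones separately, recording the frequency of each.
6. Clean, measure and individually crush at least ten bodies per sample. Count ascospores microscopically, excluding reddish granules.
7. Plate at least 100,000 deletion spores, pooling if needed, and dilution series for the other strains. Percentage viability is 100 × colonies / ascospores plated. The parent should give bodies of 180–300 µm with 100,000 to a million spores, roughly 30% viable.

Calculate rescue as 100 × (transformant − deletion) / (parent − deletion), within one plate condition and age. Give most weight to viability and the frequency of normal-sized bodies, which remain low in the deletion even on deep agar. Report agar volume, closure, age and sampling position with every value.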